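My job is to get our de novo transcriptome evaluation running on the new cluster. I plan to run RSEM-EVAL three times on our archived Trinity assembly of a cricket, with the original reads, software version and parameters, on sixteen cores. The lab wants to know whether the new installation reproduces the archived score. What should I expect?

Three runs of one method make me pause, because such agreement says nothing about what another method would find. Vesicle fusion signals can replicate well and still change when the labels trade places.

Here the trap would need different assemblies and a claim about which is better. RSEM-EVAL's tolerance of duplication and misassembly could then produce a winner that TransRate ranks last. Labs get mixed results on that, so for a selection job I'd check both.

But I have one unchanged assembly, and I'm making no claim about its quality. The score's preferences are the same on both machines. I expect the archived value, apart from tiny numerical differences, so I'll run RSEM-EVAL alone and compare the numbers.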